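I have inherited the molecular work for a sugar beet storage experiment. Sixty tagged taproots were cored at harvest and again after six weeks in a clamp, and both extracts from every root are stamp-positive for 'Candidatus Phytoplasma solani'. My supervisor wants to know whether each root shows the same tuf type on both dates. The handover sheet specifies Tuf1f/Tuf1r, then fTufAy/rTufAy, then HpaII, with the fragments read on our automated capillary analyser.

My main worry is getting a product twice from each root. The listed primers can fail on close to half of infected beet extracts, and losing either date costs me the pair. The analyser cannot size DNA that never amplified. Nor can better resolution make HpaII reveal tuf-d. I will therefore get fusAF1, fusAF2, tufBR1 and TaiI before starting.

1. I will begin with the listed nested PCR, trying 20 ng DNA and 0.4 µM of each primer in 25 µL, and passing 1 µL of a 1:30 dilution into round two.
2. I will screen on 1% agarose for roughly 940 bp.
3. Anything faint or blank goes straight from the original extract into fusAF1/tufBR1 and then semi-nested fusAF2/tufBR1. I can settle annealing temperatures by gradient on a known positive. This step should save most of my incomplete pairs.
4. Every product gets two tubes, one with HpaII at 37°C and one with TaiI at 65°C.
5. I need tuf-a, tuf-b and tuf-d reference traces from each primer system, checked initially against 8% polyacrylamide. Otherwise, a root rescued on just one date could appear to change type simply because its amplicons differ in length.
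6. I will sequence to distinguish tuf-b1 from tuf-b2, starting with tuf-b samples whose stamp sequences fall in the nettle-associated tuf-a cluster. I will also sequence each multilocus genotype, some random samples and any apparent switches, trimming longer reads to the fTufAy/rTufAy region. Any tuf-d without the STOL stamp genotype gets rechecked.
7. I will tabulate calls by date and primer system, leaving extracts that fail both in the table as partial genotypes.

I cannot promise the recovery rate, since the evidence is limited and the cause of failure is unsettled. Whether dilution or cleanup would do as well is also open, and I can test that on a few spare aliquots afterwards.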